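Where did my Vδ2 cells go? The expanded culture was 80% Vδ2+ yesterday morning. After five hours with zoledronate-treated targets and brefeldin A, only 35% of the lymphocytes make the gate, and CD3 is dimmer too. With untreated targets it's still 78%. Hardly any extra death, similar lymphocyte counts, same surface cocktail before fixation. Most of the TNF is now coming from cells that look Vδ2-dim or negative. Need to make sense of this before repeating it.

They are almost certainly still there. Activated Vδ2 cells internalize their TCR along with CD3, and brefeldin A limits its replacement at the surface. Stable counts, little death and TNF in the dim cells all fit, so your gate is excluding the best responders.

For the repeat:

1. Stain Vδ2 and CD3 after permeabilization, alongside TNF, to detect internalized receptor. Check on unstimulated cells that your clones tolerate fixation. You can stain both before and after with the same conjugates.
2. Split one stimulated sample between the old and new stains. Recovery toward 78% confirms the explanation, although receptor degradation may leave it incomplete.
3. If recovery is poor, label the targets with a tracking dye and gate by exclusion, removing targets and αβ T cells. NK cells will remain, so if they are numerous, purify the γδ cells by negative selection beforehand. Avoid dumping CD56 or CD16, which Vδ2 cells can express.

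Your existing data are probably usable. Widen the CD3 and Vδ2 gates to include dim cells, and also report TNF as a percentage of all live lymphocytes, noting the 80% starting purity. Reporting it only within the Vδ2-bright gate would underestimate the response.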